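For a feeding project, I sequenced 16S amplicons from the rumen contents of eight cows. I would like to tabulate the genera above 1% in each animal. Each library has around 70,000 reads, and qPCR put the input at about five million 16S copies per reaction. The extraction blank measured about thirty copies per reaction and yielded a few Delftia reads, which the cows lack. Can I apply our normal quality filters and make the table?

Amplicon reads come from whatever templates enter the PCR, so DNA from the specimen competes with traces from the reagents. When the specimen supplies very little, contaminants at around one copy per reaction can appear prominently in a sample while missing its blank. One then has to judge taxa against a consistent dominant contaminant in that sample, or rely on replicate PCRs if there is none.

Your reactions each received about five million copies, against a background of thirty. A genus at 1% represents roughly fifty thousand templates, over a thousand times the entire blank. Stray reagent molecules cannot supply that signal, and the absence of Delftia from the cows is what you would expect at this load.

Go ahead as planned. Run your usual quality and chimera filters, assign taxonomy, divide each genus count by the animal's total retained reads, and list those above 1%. Report the blank and qPCR values alongside the table. You need no additional contaminant threshold or repeat amplifications for this question.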